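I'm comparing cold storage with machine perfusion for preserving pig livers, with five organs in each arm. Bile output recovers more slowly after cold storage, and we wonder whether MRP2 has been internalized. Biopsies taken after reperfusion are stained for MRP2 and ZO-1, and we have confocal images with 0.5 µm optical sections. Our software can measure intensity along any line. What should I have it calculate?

Have it calculate a junction-to-cytoplasm ratio for MRP2. The natural choice would be brightness at the heart of the canaliculus, but a dark reading there could reflect either open bile space or lost transporter. That ambiguity is the suspected reason why central ratios and inside/total fractions make groups look more alike than they are.

Place 8 µm lines squarely across straight, unbranched canaliculi. With MRP2 hidden, accept those showing a deep valley between two ZO-1 peaks whose heights match within 15%. Such pairs mark membrane that lies in the imaged plane.

Then integrate MRP2 over a 0.5 µm band centered on each peak (M), the following 0.5 µm toward the cell interior (N), and a deeper 1 µm band (F). Combine the two sides, discard the center, and report M/(N + F). If cold storage promotes internalization, that arm should have lower values. Your sample size is five livers per arm.

Support for this readout comes from rat tissue, so verify that fresh pig livers give consistent values and that a known retrieval stimulus lowers them.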